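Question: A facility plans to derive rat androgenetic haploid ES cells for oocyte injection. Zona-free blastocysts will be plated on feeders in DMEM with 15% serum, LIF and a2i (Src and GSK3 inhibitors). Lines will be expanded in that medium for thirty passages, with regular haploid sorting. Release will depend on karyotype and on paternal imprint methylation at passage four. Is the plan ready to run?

Model answer: The cells are certified early and used late, and in between they remain in a medium chosen to get them started. If a starting condition gradually wears away an inherited mark, an early test will pass cultures that later fail.

Mouse androgenetic haploid lines behave this way. In serum plus a2i they look good at first, but methylation at the H19 and IG differentially methylated regions later declines, along with birth rates. Serum is the probable cause. Rat cells may not respond alike, but there is reason to suspect that the certificate would overstate the quality of the cells injected. The plan needs a pilot first.

In the mouse, the solution is to hold a2i/LIF constant from plating and withdraw serum early. Serum is kept for the outgrowth and one or two passages, because outgrowths started serum-free cannot be passaged. The cells then move permanently to N2B27, made with 1:1 DMEM/F12 and Neurobasal. The facility should first confirm that rat outgrowths establish under these conditions, then split each line by passage two and switch one half. Both regions should be bisulfite sequenced early and at passage thirty. If the mouse pattern holds, only the switched half should stay highly methylated, and production should then use that schedule.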